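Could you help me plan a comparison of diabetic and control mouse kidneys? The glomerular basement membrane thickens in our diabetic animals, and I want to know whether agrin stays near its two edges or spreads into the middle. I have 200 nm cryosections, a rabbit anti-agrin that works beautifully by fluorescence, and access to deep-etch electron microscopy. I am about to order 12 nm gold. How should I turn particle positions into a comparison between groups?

The usual approach is to follow the primary with gold anti-rabbit and plot particle positions, but that can leave this membrane almost unlabeled despite excellent fluorescence. Gold conjugates probably struggle to enter the cross-linked matrix. With so few particles, an empty middle would tell you nothing.

Build your comparison on three-layer labeling. Order unconjugated goat anti-rabbit IgG as a bridge, and make your gold anti-goat. The bridge may reach buried primaries and give the gold more sites to bind. Process both groups together, at room temperature except where noted.

1. Treat mounted sections with 4% paraformaldehyde for 20 minutes, rinse, and quench with 50 mM glycine/PBS.
2. Leave them in 2% IgG-free BSA/PBS overnight at 4°C. Avoid goat serum, which would attract the gold.
3. Apply anti-agrin in that blocker overnight at 4°C, and wash in PBS for 20 minutes, three times.
4. Apply the bridge and wash likewise. Try two to three hours at your fluorescent secondary's concentration.
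5. Apply the gold at about 1:15 in blocker for two hours.
6. Wash in PBS for 10 minutes, three times, and fix with 2% glutaraldehyde before making replicas.

Pilot this first, because the evidence for improvement is only qualitative. Titrate the bridge by particles per micrometer of membrane, alongside no-primary, no-bridge and two-layer sections. Include a surface antigen to reveal failed reagents.

Then express each particle's position as a fraction of local membrane thickness, calculate the share in the middle third for each mouse, and compare groups with mice as replicates. The bridge adds up to about 10–15 nm of offset, acceptable for layers over 100 nm apart but too much for shifts of 10–20 nm. Since disease could also alter access, check any redistribution by super-resolution fluorescence.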